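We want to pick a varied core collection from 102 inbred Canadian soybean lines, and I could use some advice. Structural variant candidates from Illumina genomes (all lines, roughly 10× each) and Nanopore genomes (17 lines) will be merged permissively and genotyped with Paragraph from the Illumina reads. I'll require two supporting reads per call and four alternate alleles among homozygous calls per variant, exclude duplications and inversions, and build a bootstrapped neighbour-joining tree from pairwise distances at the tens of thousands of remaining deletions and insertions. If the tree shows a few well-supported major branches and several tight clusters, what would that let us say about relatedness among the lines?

You could say that the lines fall into a few broad genetic groups, and that each tight cluster contains close relatives, probably sharing parents or a breeding programme. That is a sound basis for a core collection. Sample every major branch, take one or two representatives per tight cluster, and favour distinctive lines on long branches.

Structural variant calls from 10× short reads do contain errors, so I'd ask whether those could generate the groups. They would have to be shared by particular sets of lines across a large fraction of the markers. Here, every line is genotyped against the same candidates, with the same method and at similar depth. Your filters remove poorly supported calls, singletons and the least reliable variant classes, and inbred lines are comparatively easy to genotype because nearly all true calls are homozygous. Across tens of thousands of loci, the remaining scattered errors mainly lengthen terminal branches and blur fine relationships. They are very unlikely to build well-supported major groups. Having Nanopore data for only 17 lines favours discovery of their variants, but those are then scored in all 102, so the broad structure should hold.

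Read the tree as genome-wide similarity, since breeding lines descend from crosses and the branching order isn't a literal pedigree. Treat weakly supported nodes as unresolved, and use the pairwise distances to choose the most dissimilar representatives within each group.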